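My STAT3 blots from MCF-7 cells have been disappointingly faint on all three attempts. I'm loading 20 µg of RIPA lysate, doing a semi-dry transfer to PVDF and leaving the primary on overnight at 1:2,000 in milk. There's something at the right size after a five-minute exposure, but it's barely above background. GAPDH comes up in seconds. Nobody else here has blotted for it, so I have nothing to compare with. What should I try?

My best bet is too little primary, since MCF-7 cells have readily detectable total STAT3. Try 1:500 in 5% BSA/TBST overnight at 4°C, with 40 µg lysate.

Next is poor transfer, as STAT3 (about 88 kDa) leaves the gel more slowly than GAPDH. Coomassie stain the gel afterwards. If plenty remains at that size, use an 8% gel and wet transfer at 100 V for 90 minutes, kept cold. If GAPDH uses a different secondary, try a fresh one for STAT3 too.

Include HeLa lysate as a positive control. If that stays faint despite good transfer, replace the primary. Also check that yours isn't against phospho-Y705, which needs phosphatase inhibitors and stimulation, such as 15 minutes of IL-6.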